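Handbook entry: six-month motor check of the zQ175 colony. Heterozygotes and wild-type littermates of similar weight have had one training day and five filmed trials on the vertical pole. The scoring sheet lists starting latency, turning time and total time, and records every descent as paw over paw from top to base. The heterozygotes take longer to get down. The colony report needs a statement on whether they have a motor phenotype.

1. Read the descent records first, because time can mislead when animals lose control. BACHD mice aged 2 to 12 months and young N171-82Q mice can beat wild-types despite rotarod deficits, possibly by sliding or braking poorly. Here every mouse stepped all the way down, so slides have shortened none of the times.

2. Check the expected direction for this model, age and task, since it differs among lines. Slower pole descent is what six-month-old zQ175 heterozygotes are expected to show. Laboratories do not all agree on such directions, so consult the pilot records for our own pole.

3. Run the usual analysis. Calculate one mean per mouse, because its trials are not independent, and compare genotypes within each sex with a two-sided test. No trials need excluding.

4. Report starting and turning times beside the total, so that readers can see where the delay occurs.

5. If the difference holds, enter it as motor slowing and note that there were no slides or falls. The ordinary reading, that longer means worse, is right for this cohort.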